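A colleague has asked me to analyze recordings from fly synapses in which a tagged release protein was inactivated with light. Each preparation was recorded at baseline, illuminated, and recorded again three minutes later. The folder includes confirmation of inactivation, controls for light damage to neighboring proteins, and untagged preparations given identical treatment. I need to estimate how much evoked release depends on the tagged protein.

Do I need expression data for its partners? I would after days of RNAi, when silencing Rbp can also deplete unc-13, cac and Rim and blur the attribution. Here, though, each synapse is compared with itself three minutes earlier. That is too soon for altered gene expression to appreciably change its protein supply, so a partner transcript panel would add nothing.

I'll review the supplied controls, divide each post-illumination response by its baseline, and compare those ratios between tagged and untagged preparations. Then I'll report the effect of acute inactivation with its confidence interval.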